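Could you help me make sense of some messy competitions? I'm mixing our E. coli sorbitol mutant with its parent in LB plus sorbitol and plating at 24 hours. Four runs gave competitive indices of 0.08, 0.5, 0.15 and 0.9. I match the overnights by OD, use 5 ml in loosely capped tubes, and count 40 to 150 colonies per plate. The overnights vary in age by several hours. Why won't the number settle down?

My best bet is that the varying age of your overnights is changing the outcome, with low colony counts adding noise. Matching OD doesn't match viability or lag, and in LB an extra half hour of lag can shift the ratio about twofold. The mutant loses in all four runs, so the defect is probably real.

I would address these in order:

- Standardize the inocula. Grow overnights from fresh colonies for a fixed 16 hours without sorbitol, dilute 1:100, and mix at an OD600 of about 0.3 to 0.4. Dilute the mixture 1:1,000, plate immediately, and divide the final ratio by this measured starting ratio.
- Count more of the rarer strain. At an index of 0.08, a shared plate holds only about 3 to 11 mutant colonies, enough for twofold error but unlikely to explain your whole spread. Use extra plates or selective agar to reach at least 100 colonies of each.
- Check for suppressors, which become the leading suspect if your mutation is in srlD. That block accumulates toxic sorbitol-6-phosphate, so cells that lose uptake can take over and push the index toward 1. Use a shorter competition, or delete the transporter too if you only want the cost of not using sorbitol.
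- Keep aeration constant. Poorly aerated cultures ferment sorbitol and acidify, which affects survival by 24 hours. Use 10 ml in a 125 ml flask at 200 to 250 rpm, adding 100 mM MOPS at pH 7 if the final pH varies.

To separate these, run four independent pairs on one day, with and without sorbitol, plating in duplicate at 0, 6 and 24 hours. If they now agree, keep that protocol. Disagreement between duplicates points to sampling, while late divergence suggests suppressors or acid stress. Retest a few mutant colonies from high-index cultures, since suppressors will no longer be inhibited by sorbitol.

Analyze the log indices, and if only the 24-hour values stay erratic, use the 6-hour endpoint.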